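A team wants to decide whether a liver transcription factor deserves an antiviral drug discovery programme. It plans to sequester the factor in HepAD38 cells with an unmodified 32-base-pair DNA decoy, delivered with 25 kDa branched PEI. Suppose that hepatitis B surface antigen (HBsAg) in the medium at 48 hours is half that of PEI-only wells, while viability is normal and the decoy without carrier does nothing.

Question 1: Would this reading justify the programme?

No. In HepAD38 cells, branched PEI with non-targeting DNA of 30–40 nucleotides roughly halves HBsAg without harming viability. Unrelated duplexes, even scrambled ones, can produce the drop, whereas either ingredient alone, or PEI with a plasmid, does not. The reading could therefore arise even if the factor were irrelevant.

Question 2: Would a different carrier settle the matter?

For short, unmodified single strands in these cells, X-tremeGENE 9 and One-step DNA Transfecter avoid the problem and are the default. Their behaviour with duplexes is not established, so a decoy experiment using either needs a comparison of carrier alone against carrier plus non-targeting duplex.

Question 3: What should the team do if it keeps PEI?

It should first try, as its baseline, an unmodified 32-base-pair duplex lacking the binding site, at the decoy's dose and PEI ratio. Comparing that complex with PEI alone at 48 hours exposes the sequence-independent loss. The team should defer the programme until it has compared the decoy with this control.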